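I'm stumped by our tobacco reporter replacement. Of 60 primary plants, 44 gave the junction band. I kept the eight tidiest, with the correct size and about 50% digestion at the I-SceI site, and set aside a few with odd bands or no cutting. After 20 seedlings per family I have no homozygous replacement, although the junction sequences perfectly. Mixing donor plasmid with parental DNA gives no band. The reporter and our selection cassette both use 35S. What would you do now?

I'd stop sowing from those eight and self the noncutters with any junction band, even an oversized one. My best bet is that your donor recombined with itself or another copy, putting the selection cassette's 35S next to the reporter sequence, and then integrated elsewhere. That gives a perfect junction while leaving a cuttable target behind. Ectopic targeting, where the donor copies sequence from the locus before integrating elsewhere, looks the same.

Assuming replacement removes the I-SceI site, no cutting probably marks the strong, early nuclease activity that favours heritable replacement, often with an indel on the other allele. Indels alone also destroy the site, so progeny must decide. Check whether the parent was hemizygous, because a uniform replacement should then not cut at all. Also, 44 of 60 is suspiciously high, and a true heterozygote would give no homozygotes among 20 seedlings only about 0.3% of the time.

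I'd work in this order:

- Map your primers against the entire transferred DNA. Test the set-aside plants, the eight and the parent for both junctions, using primers outside the arms and avoiding 35S. Repeat the digest with parental amplicon as a complete-digestion control.
- Amplify across the whole locus from well out in the plant flanks, and sequence with long reads. Include the odd bands, since an oversized junction can be donor inserted into donor or true targeting with one end-joined side.
- Score your existing seedlings for the junction and the original target. About 75% junction carriers, all retaining the target, supports an ectopic copy. Few or no carriers points to my second choice, somatic recombination in chimeric parents. In that case, self any confirmed carrier or regenerate from positive leaf tissue.
- Use a Southern blot with flanking probes to check both ends of promising events. A precise replacement shifts the target fragment to the predicted size, while a one-sided one may differ.

Your mixing control makes PCR template switching through 35S less likely, provided the donor was at a realistic copy number, but it cannot expose a junction formed in the plant.

Test 24 seedlings per noncutter for plants that keep the junction and have only the donor-derived allele at the locus. If none qualifies, screen the remaining 36 or so junction-positive primaries you passed over, least digestible first. If you have to rebuild, give the selection cassette a different promoter, such as nos, and check both ends before trusting a line.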